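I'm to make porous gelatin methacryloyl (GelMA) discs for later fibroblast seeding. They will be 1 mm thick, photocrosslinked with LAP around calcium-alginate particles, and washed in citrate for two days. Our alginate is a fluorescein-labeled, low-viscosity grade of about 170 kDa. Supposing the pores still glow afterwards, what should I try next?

I'm asking something bulky to leave a solid that stays whole. Enclosed material often comes out incompletely, however good the surrounding liquid is. Kidney stones come to mind: brief hand grinding can give a negative culture, probably because the microbes stay inside coarse fragments.

My fragment is the GelMA. Citrate only undoes the calcium links, and the loosened chains are probably too long to thread through the network. I could blame the citrate and waste weeks on stronger washes. Nor can I pulverize my sample, as one would a stone.

So I'd change the alginate. At 170 kDa it can outlast two days of leaching, whereas at about 16 kDa it can clear from discs this thin. I'll stir unlabeled stock at 20 mg/mL, covered, at 80 °C for three days, dialyze at 3.5 kDa, freeze-dry and label some. New discs get 48 hours in 55 mM citrate in phosphate-buffered saline at 37 °C. Other labs' results are mixed, so I'll image their centers before and after, alongside the original grade.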